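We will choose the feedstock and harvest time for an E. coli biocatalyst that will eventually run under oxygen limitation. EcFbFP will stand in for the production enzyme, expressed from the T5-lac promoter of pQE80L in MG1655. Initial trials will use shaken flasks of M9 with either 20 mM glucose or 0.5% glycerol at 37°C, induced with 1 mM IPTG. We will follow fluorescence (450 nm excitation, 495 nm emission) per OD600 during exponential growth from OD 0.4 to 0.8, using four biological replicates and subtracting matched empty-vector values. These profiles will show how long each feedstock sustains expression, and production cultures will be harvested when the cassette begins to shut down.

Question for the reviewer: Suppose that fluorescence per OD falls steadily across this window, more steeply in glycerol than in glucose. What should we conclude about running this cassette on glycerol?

A fall in fluorescence per OD means that fluorescent protein is accumulating more slowly than turbidity, which can happen while the promoter remains fully active. Some explanations for the steeper fall can be set aside. Slower growth on glycerol should dilute existing protein less per hour, and catabolite repression would, if anything, penalize glucose. IPTG is not metabolized, and neither carbon source should be exhausted by OD 0.8.

My main concern is that the authors read EcFbFP as they would GFP. GFP builds its chromophore from its own residues, so in aerated cultures its signal follows protein reasonably well. EcFbFP fluoresces only after binding FMN supplied by the host. In M9, the cells must make all their flavin from scratch, while a fully induced T5 promoter on a multicopy plasmid creates a large new demand for it. If flavin synthesis lags, a growing share of the reporter will be dark. Since carbon source can alter both flavin supply and the amount of reporter competing for it, glycerol could give the steeper decline while yielding as much protein as glucose, or more.

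The empty vector cannot correct for this, because those cells have no reporter drawing on their FMN, and four replicates would simply reproduce the bias. Nor need the production enzyme share the limitation, unless it also binds flavin. Real loss of protein through proteolysis or aggregation remains possible, but fluorescence alone cannot distinguish it from a shortage of cofactor.

These dilute, shaken cultures also say little about the intended process. Glycerol is more reduced than glucose, and MG1655 uses it poorly without an electron acceptor. It could therefore fail under oxygen limitation for reasons unrelated to this curve.

I am confident that the result would not establish earlier shutdown on glycerol, though much less sure that FMN shortage would prove to be the cause. The authors should neither reject glycerol nor harvest earlier on this evidence. They should base both choices on a time course of soluble protein, measured by quantitative gel or blot, in each feedstock at the intended oxygen supply.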